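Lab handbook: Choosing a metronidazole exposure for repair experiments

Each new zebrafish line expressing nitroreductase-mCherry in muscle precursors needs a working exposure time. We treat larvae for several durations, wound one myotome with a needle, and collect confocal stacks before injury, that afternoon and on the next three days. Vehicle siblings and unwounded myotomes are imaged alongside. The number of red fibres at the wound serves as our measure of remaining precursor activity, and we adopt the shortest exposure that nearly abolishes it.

Ranking exposures by total red fibres could make an effective treatment look incomplete and lead you to overdose. Existing fibres can briefly turn red without any fusion, probably because injury lets in mCherry released by dying precursors.

1. Match fibres across stacks taken with constant settings, because colour alone cannot reveal origin.
2. Set aside fibres that were red before wounding, since their label predates repair.
3. Exclude fibres that redden within hours, only at wounds in treated larvae, and then fade. This step matters most. Vehicle and unwounded controls cannot correct for them, because the effect needs both ablation and injury.
4. Rank exposures by fibres gaining lasting label from about one to two days, taking the window from vehicle siblings. These are the candidates for repair.
5. Confirm your choice by counting intact mononucleate precursors against vehicle, omitting fast-moving, debris-laden phagocytes. Check an independent reporter, since the transgene can miss cells.
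6. Report excluded fibres and phagocytes for every exposure. Uptake is inferred and its extent is unknown, but a few fibres could change your choice.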